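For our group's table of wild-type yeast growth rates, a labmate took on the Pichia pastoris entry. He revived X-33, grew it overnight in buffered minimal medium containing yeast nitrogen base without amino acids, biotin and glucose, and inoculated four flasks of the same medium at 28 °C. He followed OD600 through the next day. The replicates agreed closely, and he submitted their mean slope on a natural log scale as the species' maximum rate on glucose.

My review asks for two changes, although the fitting itself is sound.

First, the table entry should come from Y-11430 (CBS7435), the unmutagenized ancestor. X-33 came from GS115 and kept over 70 mutations outside HIS4, whatever the catalog calls it.

Second, this value probably understates even X-33's maximum. Position 557 of His4 is cysteine in the ancestor, arginine in GS115 and glycine in X-33. Glycine allows colonies on a dropout plate, but growth without histidine remains slow. Close replicates cannot expose this, because every flask shares the handicap.

To keep an X-33 row, he should grow both the overnight and the flasks in 13.4 g/L yeast nitrogen base with ammonium sulfate and without amino acids, 5 g/L glucose, 0.4 mg/L biotin, 100 mM potassium phosphate at pH 6.0, and 40 mg/L filter-sterilized L-histidine. Parallel replicates should receive zero and 80 mg/L, with the ancestor treated alike. He should refit from hourly exponential-phase readings and accept 40 mg/L if 80 is no faster. The size of the original bias under our conditions is then 1 − µ(without)/µ(with). The ancestor should barely respond, and any gap left between strains points to the other mutations. Each row should name its strain and supplement.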